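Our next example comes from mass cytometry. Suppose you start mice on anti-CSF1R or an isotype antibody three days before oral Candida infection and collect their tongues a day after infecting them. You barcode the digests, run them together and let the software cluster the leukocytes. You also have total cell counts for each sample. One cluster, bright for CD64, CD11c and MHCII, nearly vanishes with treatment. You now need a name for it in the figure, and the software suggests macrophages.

Clusters arise from shared staining, and their names usually come from other organs. In the infected tongue, Langerin⁺ dendritic cells are CD64-high, and they are what four days of blockade removes. Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers. So relabel your clusters by Langerin and CD11b, check lineage with Zbtb46, and separate Ly6C⁺CCR2⁺ recruits, which could hide resident losses. Then compare cells per tongue with infected isotype controls. The evidence for this pattern is limited, so confirm the loss in Langerin-stained epithelial sheets.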